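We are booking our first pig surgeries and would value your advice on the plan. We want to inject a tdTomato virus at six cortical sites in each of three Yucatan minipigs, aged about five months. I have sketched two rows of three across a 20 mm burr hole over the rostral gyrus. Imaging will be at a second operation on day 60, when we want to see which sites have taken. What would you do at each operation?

Change the sketch so that all six sites lie toward the midline side of the hole. By the time you reopen a young minipig at 1–3.5 months, lateral sites end up under bone, whereas medial ones remain visible. With your rows, a successful injection could look as though it never took. This comes from limited observation, so I cannot give you a frequency or a safe distance from the rim, and the cause is unresolved.

At the first operation, keep the needle clear of the sagittal sinus and cortical vessels. Mark each injection on a map of those vessels, including the most medial ones. That map is how you will find a site that shows no signal.

Next, fit a window that can be revised and that keeps the healing dura off the cortex. I would use a flat PDMS silicone disk with no rim, tucked at least 5–10 mm beneath the dura and glued to it. You can gain the space by raising the head end of the table 30–45 degrees and asking your anesthetist for an end-tidal CO2 of 33–35 mmHg. Seat a separate polypropylene ring in the hole to reduce bone and tissue ingrowth and make reopening easier, but do not trust it to keep your sites exposed. Inserting the disk can tear cortical veins and lead to rebleeding later, so make sure the bleeding has stopped before you close the skin.

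On day 60, match the vessels to your map before scoring anything. Wherever bone overlies a site, enlarge the hole, secure the window again and then image. If a site is already exposed and still dark, look beneath the window for an opaque membrane, which sometimes develops by this stage. Take out any such membrane and put in a fresh window.

Go ahead with the medial layout, and allow time on day 60 to uncover sites before calling any of them negative.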